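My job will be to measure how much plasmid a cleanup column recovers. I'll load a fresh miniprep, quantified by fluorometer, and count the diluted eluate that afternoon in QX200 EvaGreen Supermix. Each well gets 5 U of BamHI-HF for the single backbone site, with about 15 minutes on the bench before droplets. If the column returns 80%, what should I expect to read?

Only one side of my ratio depends on an enzyme, and that enzyme will be outside its home buffer and temperature. Any shortfall in such a hidden step gets charged to whatever is being studied.

Here, plasmid left supercoiled may amplify badly, giving intermediate droplets and missing counts. I'd expect less than 80%, by an amount I can't predict, and I'd wrongly blame the column.

BamHI-HF does leave most plasmid uncut in this mix at room temperature, for reasons unknown, and it cuts at 37 °C. I'll compare 15 minutes at each, using 22 µL reactions with 5.5 U and about 140 ng of plasmid. Uncut DNA and a normal buffer digest will mark the supercoiled and linear positions on the gel. Provided the warm reaction runs as linear and warmed blanks gain no positives, I'll warm every well before making droplets.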